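## One missing amino acid can blur two food sources

When you assign consumers to food sources by essential amino acid δ13C, dropping a single amino acid can spoil the separation between two sources. The risk arises when your consumer data lack an amino acid that the reference library includes, as can happen with borrowed data or an unusable peak. The usual response is to keep the shared amino acids and trust the published separation. The classifier still returns labels, even for sources it no longer distinguishes reliably.

In one library of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, linear discriminant analysis separates all four groups using isoleucine, leucine, lysine, phenylalanine, threonine and valine. **Without isoleucine, diatoms and prasinophytes overlap enough to undermine source assignment.** Without lysine instead, all four groups still separate, although including it improves the separation. Five amino acids are therefore enough or too few, depending on which one is missing.

## Why isoleucine matters here

A possible explanation is that isoleucine carries a difference between diatoms and prasinophytes that the other five cannot supply.

Whether this dependence extends to other strains, growth conditions or wild phytoplankton is uncertain. With any other library or any other omission, check the reduced panel before relying on it.

## Refit with the amino acids you have

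Fit the library twice, once with its full panel and once with only the amino acids your consumers have. Each time, centre every sample by subtracting its own mean δ13C across that panel. Compare cross-validated errors for the source pairs you need to distinguish, because good overall accuracy can hide one confused pair.

## Keep isoleucine or change the question

To tell diatoms from prasinophytes with this library, a workable approach is to measure all six amino acids and centre cultures and consumers over the same six. Confirm that borrowed data include isoleucine before planning around them.

If isoleucine is unavailable, a workable fallback is to skip source assignment. Centre each consumer over the remaining five amino acids and compare them one by one between consumer groups. This does not name the food source, but it can reveal differences between groups. Reef and open-water plankton feeders, for example, can differ in phenylalanine, threonine and lysine values centred without isoleucine.

Use a reduced panel when the sources you need stay distinct in the refit. Otherwise, obtain the missing amino acid, or compare consumers directly and leave those sources unassigned.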